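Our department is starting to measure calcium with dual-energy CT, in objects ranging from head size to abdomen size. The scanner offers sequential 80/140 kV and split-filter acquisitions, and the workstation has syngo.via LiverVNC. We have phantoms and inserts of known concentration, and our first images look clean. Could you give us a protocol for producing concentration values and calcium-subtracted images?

The two choices that matter most are disabling the iodine beam-hardening correction and using a ratio measured for the right size and acquisition.

LiverVNC assumes that your entry describes iodine in a head and rescales it for larger objects. Calcium needs less rescaling. In an abdomen, sequential results therefore come out about a fifth low with visible calcium remaining, while split-filter results can run to the top or bottom of the scale. Head-sized sequential scans can look fine, so they cannot validate the defaults.

1. Scan several concentrations and a blank in each mode, using at least two phantom sizes that match your subjects.
2. Plot low-energy HU against high-energy HU for every combination. The fitted slope is the ratio R.
3. Compare sizes before forecasting any bias. R can grow with diameter in sequential mode and shrink in split-filter mode. Calculated concentration divided by true concentration is roughly (R_true − 1)/(R_effective − 1), where R_effective is the value the software actually applies. An upward overshoot reads low, whereas a downward overshoot toward one becomes unstable.
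4. Turn the correction off and enter the matching slope. Do both, because a slope from the wrong size can still cost tens of HU sequentially and a couple of hundred with a split filter.
5. Select basis materials that represent the background, such as fat and resin for resin inserts.
6. With those settings fixed, fit enhancement HU against known concentration for each size and mode. Use these lines to convert your unknowns.
7. Compare the virtual non-contrast values with the blank, which need not read zero. Residuals that climb with concentration mean R is too high, and residuals that descend mean it is too low.

Extra dose and iterative reconstruction will not cure this bias. The evidence is confined to one scanner and software version, so repeat the measurements after changing spectra or software.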